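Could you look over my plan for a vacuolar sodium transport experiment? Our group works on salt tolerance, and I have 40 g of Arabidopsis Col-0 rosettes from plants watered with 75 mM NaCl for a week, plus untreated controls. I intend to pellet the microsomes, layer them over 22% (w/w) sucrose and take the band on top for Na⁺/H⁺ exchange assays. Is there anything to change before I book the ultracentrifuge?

Go ahead as planned. A 22% step fails when tonoplast is denser than about 1.09 g/mL and sinks through it, as is expected for Salicornia bigelovii shoots. That possibility justifies mapping an uncharacterized succulent halophyte on a continuous gradient first. You are using Arabidopsis, for which the light cut is well established. Spin at 100,000 × g for two to three hours at 4°C and collect the band above the 22% layer. Prepare both groups in the same way, and run your usual marker and proton pumping checks before measuring exchange.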